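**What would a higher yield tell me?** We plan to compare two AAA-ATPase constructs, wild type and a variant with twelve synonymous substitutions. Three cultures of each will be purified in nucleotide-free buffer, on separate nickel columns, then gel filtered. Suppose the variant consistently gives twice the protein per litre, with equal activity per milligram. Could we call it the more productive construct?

**Best answer.** Cross-contamination is the usual objection, but your separate affinity columns deal with its main source.

More interesting is that two candidates go through one buffer, which can flatter whichever it happens to suit. A standard calcium buffer, for instance, exaggerates how poorly a chemically modified yeast polysaccharide binds an immune protein, relative to the natural form. With AAA-ATPases, an amino acid substitution can look inactivating or harmless depending on whether ADP was present during purification, even after a brief ATP incubation. Such mutants need purifying both ways, alongside wild type.

That bias requires proteins with different needs, however. Synonymous substitutions leave the amino acid sequence unchanged, so your buffer meets the same enzyme twice. Use the single purification as planned, and if the result comes out as you describe, conclude that the variant construct delivers more enzyme.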